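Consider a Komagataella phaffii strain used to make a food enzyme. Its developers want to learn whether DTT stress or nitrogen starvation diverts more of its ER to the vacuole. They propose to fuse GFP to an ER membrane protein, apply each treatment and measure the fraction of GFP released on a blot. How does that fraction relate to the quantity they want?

Let D be the fraction of reporter delivered and P the fraction of that cleaved. The blot reads roughly D × P, so differences in P can reorder treatments. DTT at 8 mM blocks vacuolar proteolysis in Saccharomyces cerevisiae. In fission yeast, judging from one comparison with mismatched strains and timing, DTT can give less cleavage than starvation despite more membrane-laden autophagosomes. Treat cleavage rankings in Komagataella as unverified, and estimate D directly. Mark vacuoles, image and blot the same cultures at 12 and 24 hours, and try ranking first by vacuolar GFP divided by whole-cell GFP.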